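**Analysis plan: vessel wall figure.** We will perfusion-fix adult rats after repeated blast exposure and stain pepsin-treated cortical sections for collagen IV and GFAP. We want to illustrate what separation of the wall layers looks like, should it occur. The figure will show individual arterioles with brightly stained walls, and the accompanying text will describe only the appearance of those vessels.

GFAP-rich vessel segments in perfusion-fixed adult rat cortex very often have faint or absent collagen IV staining. That matters when collagen IV determines which segments enter a coverage measurement. Our figure describes visibly stained walls and estimates neither coverage nor frequency, so unstained segments elsewhere cannot alter its message.

We will acquire z-stacks, follow each separation through adjacent planes, and show both channels separately and merged. The legend will identify the vessels as selected examples and note any staining gaps without calling them membrane loss. We will proceed with the two stains.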